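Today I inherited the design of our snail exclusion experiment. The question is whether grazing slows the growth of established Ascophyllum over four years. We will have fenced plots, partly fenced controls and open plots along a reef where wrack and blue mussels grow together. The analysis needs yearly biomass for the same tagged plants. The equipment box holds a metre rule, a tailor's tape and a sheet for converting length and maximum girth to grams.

The treatment effect will only be as good as those yearly masses. Mussels could settle in this canopy, and fences might alter how many survive. Shells inside the tape would then masquerade as a grazing effect. If I ripped the byssus apart to get a clean reading, I would be removing tissue just as a grazer does.

So I will replace the conversion sheet. For plants above 10 cm, I will take length and circumference 2–3 cm above the holdfast, always equally snug, and score fouling without disturbing it. About 200 plants from beyond the plots, measured likewise and then cleaned and weighed, will give me a regression of ln(mass) on ln(length × circumference). Plants of 2–10 cm get a length-only equation. Bias-corrected masses, summed per unit area, will go into the treatment comparison.

I lose precision per plant, but I prefer that to an error that might follow treatment. I have no firm figure for the inflation, so I will tape some spare fouled plants with and without their mussels.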